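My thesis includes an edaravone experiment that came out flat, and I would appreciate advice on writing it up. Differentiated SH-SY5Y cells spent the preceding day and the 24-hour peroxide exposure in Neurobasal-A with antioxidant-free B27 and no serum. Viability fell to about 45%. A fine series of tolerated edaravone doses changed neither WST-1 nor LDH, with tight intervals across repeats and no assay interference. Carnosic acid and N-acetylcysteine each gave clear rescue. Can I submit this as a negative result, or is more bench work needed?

Submit it as a negative result. I would ask for another experiment if you had treated the cells only in DMEM with 1% serum, where protection can go unseen despite a successful N-acetylcysteine control. The remedy in that case is a move to Neurobasal-A with antioxidant-free B27 one day before exposure. Those were your conditions from the outset, and the carnosic acid response confirms that your cultures could reveal a protectant that is sensitive to medium.

For the figure, plot every concentration as percent protection. Subtract the peroxide-only value from the edaravone-plus-peroxide value, divide by vehicle minus peroxide-only, and multiply by 100. Show WST-1 and LDH separately, with confidence intervals and both references beside them.

In the methods, specify the differentiation protocol, medium, peroxide dose and timing. In the results, state that edaravone gave no detectable protection over the tested range at about 55% viability loss. In the discussion, keep the claim to this cell model and insult, since a compound that fails in SH-SY5Y cells may still help primary neurons.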